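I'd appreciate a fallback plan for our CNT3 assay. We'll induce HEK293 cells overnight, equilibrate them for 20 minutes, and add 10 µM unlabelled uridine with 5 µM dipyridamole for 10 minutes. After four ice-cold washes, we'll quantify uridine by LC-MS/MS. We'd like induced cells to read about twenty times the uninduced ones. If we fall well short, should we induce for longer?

First consider that your endpoint is the amount left in a compartment, and that one additive affects the way out. Such an amount rises or falls with removal even when supply is steady. People seeking a drug's active metabolite can overlook it for this reason: it dwindles inside the cells, possibly because they are exporting it.

You may have the opposite problem. Dipyridamole blocks ENT1 and ENT2, which carry uridine in both directions, and your instrument can't distinguish added uridine from the cells' own. Retention in uninduced cells is an unproven explanation, but their signal does increase. Longer induction would leave that denominator untouched and cost you time.

I would change the inhibitor. Complete blockade gives about twice the induced uridine signal but nearly four times the control, so even good cells manage only about ninefold. Substitute 50 nM nitrobenzylthioinosine (NBMPR), which targets ENT1 and keeps controls low; omitting the inhibitor is nearly as good. Run all three conditions together, each with substrate-free blanks, and keep the highest ratio. Don't carry the winner over to other substrates without measuring, as gemcitabine benefits from dipyridamole.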